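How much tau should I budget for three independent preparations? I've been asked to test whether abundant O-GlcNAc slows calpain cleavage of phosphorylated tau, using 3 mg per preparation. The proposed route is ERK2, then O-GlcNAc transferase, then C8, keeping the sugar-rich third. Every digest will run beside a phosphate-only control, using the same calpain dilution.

Drifting protease activity is the usual concern, but the paired controls take care of it. My arithmetic depends instead on there being a rich third to collect from an already heterogeneous protein. A column can't usefully rank molecules by one weak influence when other differences dominate their elution.

Mixed phosphorylation probably dominates here, since it leaves tau with no detectable O-GlcNAc enrichment on C8. All three preparations would carry less sugar than intended, and replication would only make me more confident in an understated effect.

I need to budget for enriching before phosphorylation, while C8 still works. Losing the roughly 1.4-fold help that phosphate gives glycosylation is acceptable, and ERK2's overall count will hardly change. Each preparation gets three days of glycosylation, fractionation checked by MALDI-TOF, and a second round for the desalted poor fractions. That turns 10 mg into about 3–3.5 mg averaging two sugars. I'll request 30 mg plus a margin, book six column sessions, and add ERK2 to each finished pool.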